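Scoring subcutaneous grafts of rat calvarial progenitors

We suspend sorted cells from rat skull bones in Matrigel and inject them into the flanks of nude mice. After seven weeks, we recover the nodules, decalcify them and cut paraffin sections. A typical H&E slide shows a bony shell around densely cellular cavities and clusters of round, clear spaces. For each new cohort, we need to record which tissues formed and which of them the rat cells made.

1. **Divide the material at harvest.** Allocate tissue to paraffin, frozen sections and fresh flow cytometry. Paraffin processing extracts lipid, so this choice cannot be made later.

2. **Test the clear spaces before naming them.** This step matters most, because leftover Matrigel can resemble fat even after two months and add a false lineage to your record. Stain for perilipin, which works in paraffin, and use Oil Red O on frozen sections. Process a fat pad identically so that you can trust a negative.

3. **Record what the stains support.** Score adipocytes when perilipin rims are backed by lipid staining. Enter double negatives as "non-adipocytic spaces, probably residual matrix," and untested spaces as undetermined. The gel explanation rests on exclusion in one graft system, and some ossicles contain real fat, so test every cohort.

4. **Compare the cavities with femoral marrow.** Inflammation also packs spaces with cells. Look for megakaryocytes, sinusoids holding red cells, and erythroid, granulocytic and lymphoid precursors. Endomucin-positive vessels and CXCL12-positive stroma strengthen the case.

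5. **Look for progenitors by flow.** Gate lineage-negative, Sca-1-positive, c-Kit-positive cells, and use CD34 and CD16/32 to resolve myeloid and erythroid progenitors. Record many events, since the first population may be only about one cell in a thousand in older grafts.

6. **Stagger harvests when possible.** Neutrophils and macrophages should subside over roughly a month while progenitors persist. Include a harvest at one to two weeks to catch cartilage before bone replaces it.

7. **Establish origin last.** Pair rat RT1a with osteopontin for bone or collagen II for cartilage, and stain host blood cells with mouse-specific CD45. Expect rat skeleton and mouse blood. Credit the donor only where identity and origin are both confirmed.

8. **Limit the conclusion.** Write "marrow-like," because a functional niche requires long-term reconstitution evidence. Finding no fat does not prove that the cells cannot make it.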